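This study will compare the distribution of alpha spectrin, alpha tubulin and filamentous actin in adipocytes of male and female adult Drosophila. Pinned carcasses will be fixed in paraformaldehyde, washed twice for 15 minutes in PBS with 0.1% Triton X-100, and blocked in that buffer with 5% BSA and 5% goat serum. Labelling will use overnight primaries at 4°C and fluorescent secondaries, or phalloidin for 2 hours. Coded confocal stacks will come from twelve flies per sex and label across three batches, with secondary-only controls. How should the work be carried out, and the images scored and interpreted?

Standard immunostaining assumes that probes and light pass fairly evenly through cells. Adult fat body is thin, which helps, but its cells are packed with lipid droplets.

I considered whether Triton might damage the cytoskeleton or admit probes unevenly. After fixation, 0.1% is mild, and although it can disturb droplets, crosslinked spectrin, microtubules and actin should persist. Your washes, block and overnight incubation should give adequate access to exposed cells. A misleading result would require substantially different extraction or penetration between sexes, which is unlikely.

The droplets matter more for scoring. They scatter light and squeeze cytoplasm into strands, so differences in lipid storage can change whole-cell brightness or mimic cortical enrichment. Measuring superficial cells and excluding droplet area largely handles this. Adjacent muscle will also be very bright with phalloidin, but can be excluded by its striations.

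Your protocol should work as planned. Match age, diet and mating status, and dissect and fix at room temperature to preserve microtubules, using methanol-free paraformaldehyde for about 20 minutes. Keep tissue submerged, add a nuclear stain, and mount with spacers. Image the same abdominal segments at matched depths, with fixed settings for each label, using secondary-only controls to judge background and autofluorescence.

Score cortical and perinuclear intensity relative to droplet-free cytoplasm, filament organisation, cell size and droplet fraction, averaging per fly. Expect mainly cortical spectrin and actin, with microtubules around nuclei and between droplets. Differences that persist among cells of similar size and lipid content support sex-specific organisation, while those that disappear probably reflect cell geometry.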